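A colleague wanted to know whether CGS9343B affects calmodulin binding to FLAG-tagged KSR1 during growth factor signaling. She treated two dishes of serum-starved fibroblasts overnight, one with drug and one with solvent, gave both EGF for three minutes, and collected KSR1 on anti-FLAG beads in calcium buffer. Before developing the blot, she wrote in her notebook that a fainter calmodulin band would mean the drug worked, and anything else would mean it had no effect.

Her rule discards the likeliest positive outcome, which is a stronger band. EGF rapidly strips calmodulin from KSR1, and this antagonist can stop that loss while leaving basal binding alone. Hours in lysate need not even out the difference.

She should keep her buffer and first sample EGF alone at 0, 1, 5 and 10 minutes. At a time when the loss is complete, she needs four dishes, covering solvent and drug with and without EGF, on at least three separate occasions. For each, she should divide calmodulin by captured KSR1 and scale unstimulated solvent to 1. Stimulated minus unstimulated will be near −1 for full release and near 0 for a full block. Matching unstimulated values would argue against the drug simply raising basal binding.

Receptor activation, viability, protein levels and basal MEK and ERK binding also need checking. Retained complex does not imply stronger signaling, so she should assay membrane and cytoplasmic ERK separately. Support for this pattern is narrow, and a general claim needs an unrelated antagonist and endogenous KSR1.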